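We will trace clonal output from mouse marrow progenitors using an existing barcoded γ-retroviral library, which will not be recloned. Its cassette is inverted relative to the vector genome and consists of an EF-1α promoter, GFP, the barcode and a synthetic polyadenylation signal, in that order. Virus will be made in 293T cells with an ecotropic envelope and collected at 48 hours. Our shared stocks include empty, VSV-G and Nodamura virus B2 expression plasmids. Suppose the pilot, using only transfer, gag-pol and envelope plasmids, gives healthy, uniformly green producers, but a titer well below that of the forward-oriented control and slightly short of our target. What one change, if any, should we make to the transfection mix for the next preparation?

Start with what the producers tell us. They are healthy and uniformly green, so poor transfection and gross toxicity are unlikely. However, GFP comes from the internal EF-1α promoter, so green cells do not show that full-length vector RNA is available for packaging. The forward control performs well, which largely clears the gag-pol plasmid, the envelope and the collection time.

Now consider what inversion changes. Could the polyadenylation signal truncate the genome? That signal is directional, and the genomic transcript carries its reverse complement, so it should be ignored. Could the barcode interfere? A short insert is unlikely to burden packaging across a whole library.

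The more serious consequence is that a strong promoter now makes RNA complementary to the vector genome. The two transcripts can pair, and double-stranded RNA can be cleaved, edited or otherwise kept out of particles. Healthy green cells argue against a wholesale shutdown of translation, but they are quite compatible with a loss of genomes, particularly if the GFP message is in excess. Opposing polymerases may also collide, which none of your stocks would remedy.

Which plasmid addresses any of this? Empty vector only adjusts the DNA mass. VSV-G changes entry and makes particles easier to concentrate, but it supplies no missing genomes, and the ecotropic envelope already suits mouse progenitors. More transfer plasmid would raise both opposing transcripts together. Nodamura B2, however, binds double-stranded RNA and shields it from processing by Dicer, so it acts on the likeliest problem.

Could B2 distort the tracing? Its plasmid lacks a retroviral packaging signal, so it should not be appreciably transferred to the marrow cells. Its binding is largely independent of sequence, so it should not favor particular barcodes. You also need only a modest gain.

I would add the B2 plasmid, starting at about a tenth of the total DNA and keeping the other three plasmid amounts unchanged. Include one small parallel dish with empty plasmid in its place, and titer both on mouse cells. I am fairly confident this will close your small shortfall, though I would not expect it to match the forward control.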